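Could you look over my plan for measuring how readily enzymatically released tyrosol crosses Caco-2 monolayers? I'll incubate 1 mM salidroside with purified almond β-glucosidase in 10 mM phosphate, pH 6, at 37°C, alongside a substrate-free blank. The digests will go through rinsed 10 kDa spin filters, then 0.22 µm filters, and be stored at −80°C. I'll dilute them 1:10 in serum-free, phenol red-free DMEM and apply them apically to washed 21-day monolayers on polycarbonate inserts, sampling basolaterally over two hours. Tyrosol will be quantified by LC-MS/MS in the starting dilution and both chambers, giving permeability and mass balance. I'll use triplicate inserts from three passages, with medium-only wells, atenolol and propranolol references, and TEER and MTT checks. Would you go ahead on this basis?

What reaches the cells here is a digest, so I first ask whether anything besides tyrosol could produce a believable but wrong permeability. Active glucosidase would be a candidate, because it could keep releasing tyrosol in the apical chamber without disturbing TEER or the reference drugs. However, the almond enzyme is far larger than the 10 kDa cutoff and should be retained. Rinsing the filters also removes their glycerol preservative.

Incomplete digestion would make the nominal dose wrong, but you measure tyrosol in the starting dilution, which also accounts for filtration and storage losses. Leftover salidroside might be hydrolyzed by the cells, adding tyrosol during the run. I expect that contribution to be small over two hours, since the polar glucoside enters cells much less readily and Caco-2 brush border lactase activity is generally low. Substantial production would tend to push recovery above the starting amount. Salidroside should also separate readily from tyrosol on an ordinary reversed-phase column, making analytical confusion unlikely.

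Next I consider whether the mixture could loosen the barrier. After dilution, it contributes at most 100 µM tyrosol, the same amount of glucose and 1 mM phosphate. DMEM should absorb the mild acidity, and its calcium remains ample for tight junctions. Using a purified enzyme with a defined substrate leaves little room for toxic byproducts, and your digest blank, TEER and MTT checks address what remains.

Finally, the cells can sulfate or glucuronidate tyrosol, lowering the amount that arrives intact. Appreciable loss would appear in your mass balance, so it should not pass unnoticed, and apparent permeability of the parent compound remains a meaningful measurement. Binding to polycarbonate is unlikely to matter much for such a small, fairly hydrophilic molecule.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, because the enzyme is removed, the actual dose is measured and recovery is tracked across both chambers.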